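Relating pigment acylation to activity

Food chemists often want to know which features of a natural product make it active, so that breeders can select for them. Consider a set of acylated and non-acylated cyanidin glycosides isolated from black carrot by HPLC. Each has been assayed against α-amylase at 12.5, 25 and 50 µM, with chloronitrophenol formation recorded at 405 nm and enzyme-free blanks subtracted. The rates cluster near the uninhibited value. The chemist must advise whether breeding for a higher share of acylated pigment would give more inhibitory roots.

Any conclusion about acylation depends on the potency ranking beneath it, and these data cannot yet supply one. Black carrot isolates of either class can make product release look faster than it is. The bias has not been quantified, but it seems able to erase inhibition of a tenth to a quarter. One possibility is that accompanying compounds strengthen the product's absorbance, which a blank lacking product would never register. Rates near the control are thus inconclusive, rates above it are a warning, and fitted constants are rough at best.

Begin by examining the optics. Let the pigments stand for an hour at assay pH, at no more than about 50 µM. Prepare product calibration lines with and without each isolate at matched pH, and where the slopes differ, use each isolate's own slope to convert its rates. This remedy has not been validated.

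The essential measurement is one that uses no light. In single-injection isothermal titration calorimetry, about 1 mM substrate is brought to 37 °C with or without 100 µM isolate. Add enzyme in one injection to about 5 nM, adjusting the amount so that even inhibited reactions finish, and follow the baseline-corrected power P(t) until it dies away. Integration gives the accumulated heat Q(t) and its final value Qtot. For an initial substrate concentration S0,

v = S0 × P(t)/Qtot and S = S0 × (1 − Q(t)/Qtot).

Plot v against S. An inhibitor gives less power at first and a longer reaction, with total heat close to the control's. Repeat at an optical assay concentration, such as 25 µM, because the higher dose alone might explain a difference. Where only calorimetry finds inhibition at that dose, adopt its ranking.

The two classes can now be compared, although a single-dose ranking establishes no mechanism or inhibition constant. Acylation need not help, and laboratories disagree on whether black carrot extract outperforms cyanidin-3-glucoside. Before advising breeders, verify the isolates' concentrations and test them beside that commercial standard with identical dose, enzyme, substrate and pH.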